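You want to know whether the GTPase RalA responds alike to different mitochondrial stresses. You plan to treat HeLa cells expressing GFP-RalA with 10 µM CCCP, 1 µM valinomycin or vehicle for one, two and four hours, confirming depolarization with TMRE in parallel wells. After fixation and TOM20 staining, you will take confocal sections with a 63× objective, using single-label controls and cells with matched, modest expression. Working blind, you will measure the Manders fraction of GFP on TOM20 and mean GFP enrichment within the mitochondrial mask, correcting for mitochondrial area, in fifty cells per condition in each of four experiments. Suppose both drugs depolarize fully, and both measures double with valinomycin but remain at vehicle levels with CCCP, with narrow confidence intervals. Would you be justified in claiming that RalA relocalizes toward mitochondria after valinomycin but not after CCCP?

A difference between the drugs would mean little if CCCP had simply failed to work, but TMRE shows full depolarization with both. The doubling with valinomycin also shows that I can detect RalA when it lands on TOM20-positive pixels. Must a response to CCCP take the same form? The drugs carry different ions, and equal depolarization does not guarantee equal effects on membrane traffic. RalA resides partly on vesicles, which could accumulate next to mitochondria while overlapping them very little. The Manders fraction and mean enrichment both credit only GFP within the mask, so they could miss that movement together. Narrow intervals would then give me a precise measure of overlap while leaving recruitment to the neighborhood untested.

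To find out, I would inspect line profiles through mitochondria under each treatment, checking whether the GFP peaks coincide with TOM20 or sit beside it. I would then score puncta-to-mitochondria distances for both drugs and vehicle, comparing means from the four experiments. Randomly repositioning the puncta within the same part of each cell would show how much closeness comes merely from altered mitochondrial shape or clustering.

So I would withhold the claim and report increased overlap with valinomycin alone. Whether CCCP draws RalA toward mitochondria stays open until the distances are measured.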